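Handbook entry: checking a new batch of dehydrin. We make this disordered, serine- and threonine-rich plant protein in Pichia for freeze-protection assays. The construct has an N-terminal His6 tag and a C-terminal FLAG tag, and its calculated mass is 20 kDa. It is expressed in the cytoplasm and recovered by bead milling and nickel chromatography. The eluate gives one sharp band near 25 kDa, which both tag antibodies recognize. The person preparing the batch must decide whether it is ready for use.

A slow band can conceal a truncation when a disordered protein passes through the yeast secretory pathway, where O-mannose chains are added and can more than offset the length lost to proteases. This dehydrin stays in the cytoplasm, so it does not receive those glycans. Read the gel normally and carry out the standard release checks.

1. Accept the band as the expected product. Disordered, hydrophilic proteins often bind SDS poorly and run somewhat high, and the two tag signals on one sharp band provide evidence for both ends.

2. Examine a heavily loaded Coomassie lane, because contaminants and breakdown during lysis are easy to overlook at low loading.

3. Pool the clean fractions and exchange them into assay buffer, since leftover imidazole and salt may affect the assay.

4. Measure the protein concentration and convert it to molarity using 20 kDa. The calculated mass describes the molecule, whereas 25 kDa describes only its mobility.

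5. Freeze single-use aliquots to avoid repeated thawing, and release the batch. Glycan digestion and terminal sequencing are unnecessary here.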